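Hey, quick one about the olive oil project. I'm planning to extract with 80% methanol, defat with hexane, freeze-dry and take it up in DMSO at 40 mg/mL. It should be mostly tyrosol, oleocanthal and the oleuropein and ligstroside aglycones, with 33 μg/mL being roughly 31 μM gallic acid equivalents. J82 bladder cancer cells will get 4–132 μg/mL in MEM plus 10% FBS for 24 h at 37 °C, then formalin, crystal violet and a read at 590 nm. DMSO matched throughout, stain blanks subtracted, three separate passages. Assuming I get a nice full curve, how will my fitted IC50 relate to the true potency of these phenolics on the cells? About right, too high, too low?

My first thought is peroxide, since phenolics can autoxidise in warm bicarbonate medium, and standard MEM has no pyruvate to scavenge the product. That chemistry mainly needs catechol or galloyl groups, though. Tyrosol, oleocanthal and ligstroside aglycone are monophenols, leaving oleuropein aglycone as the main source, and your gallic acid equivalents don't imply gallic acid's reactivity. To shift the curve much, I'd want peroxide reaching tens of micromolar. Around 33 μg/mL, I'd roughly estimate a few to ten micromolar, formed gradually while the cells clear it. It could contribute at the top doses, but I doubt it sets the midpoint.

I also wonder about oleocanthal's aldehydes reacting with serum proteins and amino acids. That lowers the free concentration, so the extract could look stronger without serum. However, this is part of its behaviour in your chosen medium, and matters mainly if you extrapolate to other conditions.

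So I expect your IC50 to be about right as the extract's potency against J82 cells over 24 hours in 10% FBS. I'd report it in μg/mL as a reduction in attached biomass, covering both death and slowed growth. If you later want to claim a mechanism, a parallel curve with catalase would test the peroxide contribution.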